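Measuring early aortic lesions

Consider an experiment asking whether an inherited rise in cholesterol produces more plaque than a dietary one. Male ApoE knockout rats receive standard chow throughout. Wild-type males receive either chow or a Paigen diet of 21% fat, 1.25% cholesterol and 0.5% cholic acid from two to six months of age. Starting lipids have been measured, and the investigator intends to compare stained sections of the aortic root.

Root lesions arise as circulating lipid accumulates over months, so the animals must tolerate prolonged feeding. Knockouts given this Paigen recipe can all die within a fortnight, apparently of pulmonary edema, and therefore need chow or a milder, piloted diet. Here they already eat chow, and only wild types, which withstand the recipe for months, receive it. The experiment can proceed unchanged, with plaque expressed as a percentage of root area and averaged per rat. Laboratories report differing tolerance, so check it during normal daily care.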